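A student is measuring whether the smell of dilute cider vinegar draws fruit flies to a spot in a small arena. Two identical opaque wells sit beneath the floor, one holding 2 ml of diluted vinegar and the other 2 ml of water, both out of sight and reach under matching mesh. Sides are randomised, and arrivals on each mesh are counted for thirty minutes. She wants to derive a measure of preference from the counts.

Arrivals at each mesh reflect its appearance, its humidity and any odour. Water would understate the baseline if the bait were an exposed, persistent droplet that flies could investigate as an object, and a plain agar blank would then be needed. Here both liquids are hidden pools beneath matching mesh, so appearance and moisture are effectively shared. Expected arrivals are therefore b for water and b × r for vinegar, and their ratio gives the odour preference, r. Keep the water control, estimate r with a confidence interval, and use a paired test across arenas.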